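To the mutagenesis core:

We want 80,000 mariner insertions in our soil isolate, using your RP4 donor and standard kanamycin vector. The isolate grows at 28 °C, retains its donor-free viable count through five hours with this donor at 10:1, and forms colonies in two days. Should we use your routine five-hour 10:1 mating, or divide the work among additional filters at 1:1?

Take the routine mating. A heavy excess always makes us pause, since driving one step harder can consume what the next requires. In subtractive hybridization, overlong first annealing uses up the strands needed to make a library.

Here the resource would be living recipients. Standard vectors lack entry exclusion, so surplus donors can kill by repeated mating, which expressing trbK from the delivered DNA counters. But that loss requires recipients to die, and yours keep their numbers with this very donor, ratio and duration. Use the existing vector at 10:1 for five hours, counterselect donors, and plate on kanamycin as usual.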